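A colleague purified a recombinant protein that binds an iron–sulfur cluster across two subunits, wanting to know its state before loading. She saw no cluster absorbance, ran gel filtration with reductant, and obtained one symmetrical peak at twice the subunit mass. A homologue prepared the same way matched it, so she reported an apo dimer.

The assignment is premature. Colorless adventitious metal can occupy the shared cysteine site and hold an entire preparation together, even in reductant, and the homologue could be similarly affected. She should chelate overnight at room temperature (100 mM dipicolinic acid, 25 mM MOPS, pH 7.0), then repeat the run alongside a concentration-matched control. She should also test a folded mutant with alanines replacing those cysteines, and reconstitute both proteins anaerobically without chelator. If both are monomeric and only wild type regains a colored dimer, the apo form is a monomer.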